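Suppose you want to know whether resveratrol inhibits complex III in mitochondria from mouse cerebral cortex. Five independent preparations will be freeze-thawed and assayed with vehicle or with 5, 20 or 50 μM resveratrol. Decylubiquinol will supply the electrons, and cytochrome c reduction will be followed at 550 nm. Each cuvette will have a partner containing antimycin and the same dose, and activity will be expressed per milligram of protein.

In this assay, 50 μM resveratrol lowers calculated activity, whereas 5 μM does not. The loss appears to come from a faster antimycin-insensitive reaction, with no fall in the total. The difference alone therefore cannot demonstrate inhibition, even with dose-matched blanks.

At every dose, plot the total rate, T, and the insensitive rate, B, beside S = T − B, in the same absolute units. Calculate changes from each preparation's own vehicle, with confidence intervals across preparations. Since ΔS = ΔT − ΔB, you can see how much each rate contributes to the loss.

If B is unchanged or both rates rise equally, subtract as usual. A fall in T with steady B supports inhibition.

If B rises while S shrinks, omit the mitochondria and test resveratrol with cytochrome c, with quinol and with both. A reaction there reveals side chemistry, although true inhibition could coexist with it. Report that the sensitive rate fell as the insensitive rate rose, and obtain independent evidence before declaring the enzyme either inhibited or unaffected.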